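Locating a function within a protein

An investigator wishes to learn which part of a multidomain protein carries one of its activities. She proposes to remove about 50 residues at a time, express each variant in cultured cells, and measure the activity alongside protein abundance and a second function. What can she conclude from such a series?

A deletion that preserves activity shows that the region is dispensable in that assay. One that abolishes activity says less, because the function may reside in untouched sequence next door, even when the mutant is abundant and performs its other job. The established example is one activity of adenoviral E1A, measured by reporters in one cell line. Distortion of the neighbor and failure to reach the nucleus are untested explanations.

For any protein, follow an inactive mutant with three experiments. First, scan the region and both flanks with adjoining deletions of 10 to 25 residues, against wild type and empty vector. Within compact folds, use surface substitutions instead. Second, truncate from both ends to see whether a tagged fragment without the region retains the activity and its specificity. Success makes the region nonessential, while failure is inconclusive. Third, replace any required short stretch, especially a linker, with unrelated sequence of the same length. Assay each function separately, since any that survives probably needs only spacing there.

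Until these are complete, describe the mutant as inactive and name no region or partner.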